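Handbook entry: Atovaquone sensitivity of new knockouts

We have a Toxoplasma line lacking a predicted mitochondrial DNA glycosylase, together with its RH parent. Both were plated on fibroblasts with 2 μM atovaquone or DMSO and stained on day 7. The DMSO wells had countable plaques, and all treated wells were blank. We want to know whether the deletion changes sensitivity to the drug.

Repeat with longer incubation, because repair mutants can survive atovaquone yet grow too slowly to plaque within a week.

1. Let 500 tachyzoites per well invade for 4–5 hours, so entry is unaffected.
2. Add drug and leave it on, because pulses measure recovery.
3. Inspect spare plates on days 5 and 7. Healthy vacuole clusters indicate survivors.
4. Fix separate DMSO plates on days 5–7, before plaques merge.
5. Fix all treated plates around day 12. This timing rests on one lineage, so confirm it with spares.
6. Calculate each line's survival as 100 × treated plaques / DMSO plaques, including small ones.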